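The parts of a biological sample don't all tolerate the same temperatures, so routine handling can quietly select the toughest. Take Wnt3a, a signalling protein that cells release into their medium. Heat the serum beforehand and less Wnt3a travels with its carrier, afamin, probably because that carrier is harmed. Large Wnt assemblies persist.

Or take lactoferrin from milk, digested to make antibacterial fragments. Its best-known peptide withstands heat, yet heating to end the digestion can sharply reduce potency, perhaps by unfolding other components. Both preparations keep their bulk and lose something we wanted.

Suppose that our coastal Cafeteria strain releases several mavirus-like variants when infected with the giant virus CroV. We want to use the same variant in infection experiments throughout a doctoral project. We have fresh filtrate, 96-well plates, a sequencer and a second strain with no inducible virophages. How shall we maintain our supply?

Any plan to stock up means exposing something active to prolonged cold, and its most sensitive part sets the limit. Our filtrate is the counterpart of the serum or digest, with freezing in place of heating. We could keep every genome and still lose the isolate. The parallels only raise that suspicion. The particular warning is that these free particles reportedly become noninfectious when frozen, by a mechanism not established.

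We can skip a heating step, but we can't skip storage, so let's change what we store. Pass the filtrate twice through 0.22 µm filters, and let the virophage integrate into the second strain without CroV. A week later, plate 0.3 cells per well. Screen by qPCR, sequence the positives, since each usually captures one variant, and cryopreserve them. Test a vial all the way through: thaw, induce with CroV at 0.01–0.1 per cell, and amplify once at low dose in unmodified host.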